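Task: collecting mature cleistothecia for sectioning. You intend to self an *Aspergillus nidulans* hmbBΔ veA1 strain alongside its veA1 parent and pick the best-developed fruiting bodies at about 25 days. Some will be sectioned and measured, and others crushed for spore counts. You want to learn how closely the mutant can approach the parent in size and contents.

**Likely trouble:** Taped or ordinary unsealed plates yield only empty or dwarf, spore-poor mutant cleistothecia, at about half the attainable diameter. Normal fruiting in the parent does not rule this out.

**Remedy:** Grow both strains on 40–45 mL of complete medium per 9 cm dish, lidded but unsealed, at 37 °C without light. Keep colony borders free, because a few normal-sized mutant cleistothecia develop there. Their spore viability will remain low.

**Sampling:** Pick from the perimeter of these deep plates, and score full-sized and dwarf specimens as separate groups.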